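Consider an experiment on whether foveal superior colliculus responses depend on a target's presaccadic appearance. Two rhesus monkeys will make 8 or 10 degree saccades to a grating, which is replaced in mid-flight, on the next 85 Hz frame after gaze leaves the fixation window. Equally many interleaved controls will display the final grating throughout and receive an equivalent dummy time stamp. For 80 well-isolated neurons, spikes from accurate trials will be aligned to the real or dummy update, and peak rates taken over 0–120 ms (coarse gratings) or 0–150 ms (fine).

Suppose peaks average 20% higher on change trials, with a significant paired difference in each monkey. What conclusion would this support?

Let's draw two timelines, each with gaze leaving the window, a frame update, landing and a burst of spikes. We align to the update, although landing probably drives the burst. At 85 Hz, that introduces up to 11.8 ms of frame jitter, or a standard deviation of about 3.4 ms, plus some variation in flight time. This can flatten an averaged peak, so does it cancel?

The dummy stamp follows the same rule, the trials are interleaved, and a mid-flight change arrives too late to steer the saccade. We should therefore have the same spread of landing times in both conditions. For a burst with a standard deviation of roughly 15 ms, controls alone would need about 10 ms of additional independent jitter to create a 20% difference. Nothing here supplies that. Picking a maximum also inflates noisy rates, but we have matched trial numbers and the same search window for each final grating, so that bias should largely cancel too.

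What doesn't cancel is the physical swap, which occurs only on change trials. Could the neurons simply be responding to it? Saccades this size last roughly 30–40 ms, so the next-frame update should normally fall while the eye is moving fast, the grating is smeared and sensitivity is reduced. To add a fifth to the landing response, we would probably need a sizeable luminance step or frequent updates after landing. Neither is suggested here, and the eye traces let us confirm the timing.

We can reasonably conclude that, in these two monkeys, foveal collicular responses to the same final grating depend on the target's presaccadic appearance, with higher peaks when it changes across the saccade. This is consistent with peripheral information being carried across the movement, although it doesn't establish an explicit prediction-error computation or show that the effect originates in the colliculus.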